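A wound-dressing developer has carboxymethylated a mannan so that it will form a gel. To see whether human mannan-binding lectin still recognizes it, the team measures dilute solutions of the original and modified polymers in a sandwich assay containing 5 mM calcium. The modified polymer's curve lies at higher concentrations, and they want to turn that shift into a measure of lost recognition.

Suppose unsaturated, blank-corrected signal depends on a × c, where c is concentration and a is combined capture and detection efficiency. Equal signals then give R = c(modified)/c(original) = a(original)/a(modified).

Calcium cancels only if it affects both efficiencies proportionally. For oxidized mannan it need not: despite a vast calcium excess at 5 mM, 30 mM and above can partly restore binding while native mannan's stays unchanged. Carboxymethylated mannan needs its own check.

Therefore, titrate both polymers at 5, 30 and 100 mM calcium, constant across all steps, extending until R plateaus. R(5 mM)/R(plateau) is the buffer-dependent factor, and R(plateau) is the loss calcium cannot undo.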